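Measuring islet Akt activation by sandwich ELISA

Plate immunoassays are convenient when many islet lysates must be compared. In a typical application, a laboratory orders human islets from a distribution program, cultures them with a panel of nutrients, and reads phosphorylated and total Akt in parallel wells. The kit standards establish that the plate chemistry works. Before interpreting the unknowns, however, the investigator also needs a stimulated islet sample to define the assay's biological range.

Insulin or IGF-1 normally supplies this high control, yet in shipped human islets it may read scarcely above baseline. Donors need not be diabetic for this to happen. Persistent mTOR/S6K1 signaling inhibits IRS proteins, so the resistance lies partly beyond the receptor, where additional hormone may achieve little.

The remedy is to restrain mTOR during stimulation. After overnight recovery, place groups of 150 islets in 1 mL of CMRL-1066 with 10% serum and about 5 mM glucose. Treat for 90 minutes at 37°C with vehicle, IGF-1 (100 ng/mL), the sensitizer MSDC-0160 (10, 20 or 50 µM), or both agents. Wash cold and sonicate in kit-compatible buffer containing phosphatase and protease inhibitors. Normalize phospho-Akt to total Akt and then to the donor's vehicle value. The high control is the combination with the least sensitizer that clearly elevates both Thr308 and Ser473.

This behavior is not seen uniformly across laboratories. Confirm that the combination outperforms IGF-1 alone, and retain plain ligand wherever it proves dependable.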